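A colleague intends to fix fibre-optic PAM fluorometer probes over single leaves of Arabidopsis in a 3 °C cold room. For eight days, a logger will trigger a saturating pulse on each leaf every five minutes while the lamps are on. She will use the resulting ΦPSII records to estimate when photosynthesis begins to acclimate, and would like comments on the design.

Most people would set the logger fast and thin the data afterwards. Discarding points, however, cannot undo what collecting them did to the leaf. A preliminary report describes substantial inhibition of chilled Arabidopsis when pulse measurements come more often than hourly. Here, such an effect could pass for delayed acclimation.

The cause hasn't been identified, so omitting dark periods doesn't establish safety. Whether her probes' pulse settings produce the effect is something she must check.

She should begin at one daytime reading per hour. Matched plants should share the room during the same eight days, with equivalent leaves under identical light but no daytime pulses. An earlier batch won't serve, because yields shift from run to run. She should compare predawn Fv/Fm and final ΦPSII on the probed patches and their unpulsed counterparts, along with growth. If the probed leaves do worse, a longer interval is the first thing to try, followed by another comparison.

I recommend the hourly version, with five-minute logging withheld until it shows no penalty against spared plants.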